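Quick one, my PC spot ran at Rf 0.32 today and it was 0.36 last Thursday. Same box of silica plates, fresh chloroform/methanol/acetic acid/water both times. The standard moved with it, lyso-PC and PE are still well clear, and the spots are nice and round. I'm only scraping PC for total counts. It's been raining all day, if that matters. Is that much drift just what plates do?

Yes, that much drift is normal, and the rain may well explain it, since silica takes up moisture from the air and Rf also shifts with tank saturation and temperature. Your standard moved with the sample, the spots are round and the neighbours are well clear, so your total PC counts won't be affected. Locate the spot against the standard on that plate and scrape as usual.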